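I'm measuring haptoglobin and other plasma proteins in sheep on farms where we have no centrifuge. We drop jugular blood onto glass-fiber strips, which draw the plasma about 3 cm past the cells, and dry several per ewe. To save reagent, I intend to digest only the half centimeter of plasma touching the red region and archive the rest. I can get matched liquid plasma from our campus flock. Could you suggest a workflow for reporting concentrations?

The half centimeter you have chosen is the part to leave out. Its protein yield per area can approach double that of the plasma farther along, even without hemolysis, so you would risk large overestimates.

Begin with the campus flock, because the guidance comes from sparse human data and may differ in sheep. Slice three strips from each of at least two ewes at 5 mm intervals, and locate where raw recovery per area flattens.

Unless that points elsewhere, digest the full-width segment lying 5 to 20 mm from the red boundary. A shallow decline persists there, so use identical cuts and avoid punches. Convert area to volume with a factor established from your liquid samples.

When a ewe's replicates differ in the same direction for all proteins, multiply each result by their average total protein divided by the individual strip's total. Archive the raw data, because scaling across ewes would hide true differences in total protein.

Finally, confirm that every target has a coefficient of variation under 20%, and review its strip-to-liquid ratio across several animals.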